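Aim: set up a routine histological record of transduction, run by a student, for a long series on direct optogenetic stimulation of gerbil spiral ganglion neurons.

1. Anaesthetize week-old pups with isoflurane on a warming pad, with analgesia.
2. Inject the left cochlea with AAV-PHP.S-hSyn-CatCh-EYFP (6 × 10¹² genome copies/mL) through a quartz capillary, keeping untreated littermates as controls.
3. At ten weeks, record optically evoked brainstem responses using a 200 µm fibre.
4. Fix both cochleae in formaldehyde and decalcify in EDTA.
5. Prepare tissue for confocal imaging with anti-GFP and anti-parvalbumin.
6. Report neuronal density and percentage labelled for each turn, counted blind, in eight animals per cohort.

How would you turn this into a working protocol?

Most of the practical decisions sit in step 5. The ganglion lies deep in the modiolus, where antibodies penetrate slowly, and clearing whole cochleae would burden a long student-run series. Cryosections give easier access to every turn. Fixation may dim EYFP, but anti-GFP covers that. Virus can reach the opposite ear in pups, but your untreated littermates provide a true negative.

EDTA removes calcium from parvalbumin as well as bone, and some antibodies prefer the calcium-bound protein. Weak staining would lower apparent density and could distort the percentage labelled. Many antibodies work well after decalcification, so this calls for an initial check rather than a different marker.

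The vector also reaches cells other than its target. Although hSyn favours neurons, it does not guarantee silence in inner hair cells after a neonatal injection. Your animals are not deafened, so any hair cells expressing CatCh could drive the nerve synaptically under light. Would cryosections show enough hair cells to tell? Inner hair cells form a single row along the spiral, and a thin mid-modiolar section cuts across it, catching only a few per turn. A handful of negative cells would not establish specificity, and a handful of positive ones would give no dependable percentage. The cut needs to follow the row while retaining the ganglion.

I would keep steps 1 to 4 and make two changes. First, cut roughly 220 µm vibratome sections perpendicular to the modiolus, keeping one per turn with both hair cell row and ganglion. Allow about three days in primaries and two in secondaries, then clear and image, confirming even parvalbumin staining in the first batch. Second, have the student report density and percentage labelled for inner hair cells as well as neurons in every animal, against untreated littermates. Where hair cells are labelled, the responses cannot be assumed to arise solely from direct neuronal stimulation.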